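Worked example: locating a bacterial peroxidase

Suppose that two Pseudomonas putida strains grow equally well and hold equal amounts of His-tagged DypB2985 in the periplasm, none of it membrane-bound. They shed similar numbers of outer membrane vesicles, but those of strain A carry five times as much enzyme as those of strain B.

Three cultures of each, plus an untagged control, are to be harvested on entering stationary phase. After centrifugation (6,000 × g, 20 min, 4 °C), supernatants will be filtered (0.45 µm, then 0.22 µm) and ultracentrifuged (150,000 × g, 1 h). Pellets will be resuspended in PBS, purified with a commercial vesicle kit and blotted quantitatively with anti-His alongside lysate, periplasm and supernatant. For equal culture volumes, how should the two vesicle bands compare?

Fragments of broken cells can pass a 0.22 µm filter and pellet at 150,000 × g, and a vesicle kit may not remove them. Could they supply enough enzyme to distort the comparison?

For that to happen, the fragments would have to be both plentiful and rich in DypB2985. Here the enzyme is soluble, so it does not travel attached to pieces of membrane. Enzyme released by a broken cell is diluted into the medium and very largely stays in the supernatant during a one-hour spin. Resealing fragments might trap a little, but lysis should be slight in cultures just entering stationary phase and cleared by gentle centrifugation. The strains also grow equally well and hold equal amounts of enzyme, so this small background should be similar in both.

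The bands therefore reflect the number of vesicles multiplied by the enzyme in each. With similar vesicle numbers, strain A's band should be about five times as intense as strain B's. Their periplasmic bands should match, and the untagged control should show no band at that position.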